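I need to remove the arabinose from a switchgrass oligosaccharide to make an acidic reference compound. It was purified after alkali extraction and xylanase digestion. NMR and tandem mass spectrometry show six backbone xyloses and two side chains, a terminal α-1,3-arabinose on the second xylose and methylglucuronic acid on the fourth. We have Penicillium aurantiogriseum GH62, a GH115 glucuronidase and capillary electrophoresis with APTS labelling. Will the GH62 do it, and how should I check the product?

The usual approach is to choose the enzyme that matches the linkage and add an excess, and its flaw is that it ignores the neighbouring xyloses. When one of those carries glucuronic acid or another arabinose, GH62 can leave its target untouched after a full day, and GH51 is needed instead.

Your decorations are on the second and fourth xyloses, so the arabinose has a bare xylose on each side. It is also uncapped. The obstacle is absent, and you can go ahead with GH62 as planned.

1. Set aside some starting material as your undigested reference.
2. Treat a small portion with 2 μM GH62 for 24 hours at 21 °C in its usual buffer.
3. Label samples of both with APTS and run them. Expect the original peak to give way to a new one, corresponding to xylohexaose that still carries methylglucuronic acid. Judge this by the change from the reference, since a charged, branched product will not migrate by sugar count.
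4. Treat a little of the unlabelled product with GH115, then label it and run it beside linear xylohexaose. Matching migration supports removal of both side chains from an intact backbone.
5. Digest the main batch with GH62 alone, remove the protein and separate the product from free arabinose, for example by size-exclusion chromatography.
6. Confirm the loss of one pentose, 132 Da, by mass spectrometry. As this will be a reference compound, record an NMR or fragmentation spectrum too.

What is known about spacing is qualitative, and reports from different laboratories are mixed, so use the small digest to check your own preparation before committing the rest. Nothing about this substrate calls for buying a second arabinofuranosidase.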